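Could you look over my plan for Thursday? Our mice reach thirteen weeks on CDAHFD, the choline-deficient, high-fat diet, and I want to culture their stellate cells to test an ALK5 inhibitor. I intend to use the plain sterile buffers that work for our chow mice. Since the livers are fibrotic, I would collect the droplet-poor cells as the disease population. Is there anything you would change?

Going ahead could give you drug responses from contaminated cultures that omit a major cell population. Intestinal bacteria have probably entered these livers already. Leave the EGTA perfusate alone, but make every later buffer with penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. Treat controls alike, retain antibiotics during culture and check daily for surviving bacteria.

Also collect the large, green-autofluorescent cells that remain full of droplets despite fibrosis, handling them gently. They look stellate, but verify that by staining for desmin, CD45 and F4/80.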